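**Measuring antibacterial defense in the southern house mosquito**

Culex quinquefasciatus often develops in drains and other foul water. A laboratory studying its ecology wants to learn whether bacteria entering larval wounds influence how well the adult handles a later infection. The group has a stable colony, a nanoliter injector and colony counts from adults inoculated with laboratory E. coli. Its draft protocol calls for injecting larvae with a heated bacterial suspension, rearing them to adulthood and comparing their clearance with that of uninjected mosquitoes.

Build the experiment around live bacteria. A killed suspension avoids lingering infection, but risks removing the effect being sought. In Anopheles, expect little from killed cells, and a fall in adult load of more than half from live E. coli or undegradable beads. The likely reason is that the stimulus must endure through metamorphosis. Support is narrow and Culex may differ, so treat these amounts as starting points and let the comparison groups test the idea.

1. Culture tetracycline-sensitive laboratory E. coli overnight at 37°C in LB. Bring it to an OD600 near 5 and use it fresh.
2. Deliver 69 nL, containing about 34,000 colony-forming units, into the mesothorax of each early fourth instar.
3. Verify every inoculum by plating. With volumes in the same units, dose = colonies × dilution factor × injected volume ÷ plated volume.
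4. Prepare four comparison groups: uninjected, sterile LB, culture held at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.
5. Five days after emergence, inject a similar dose of tetracycline-resistant E. coli. Homogenize individuals 24 hours later and plate on tetracycline to count only the challenge strain.
6. Set aside unchallenged adults. Plate some without antibiotic to detect carryover, and count hemocytes in others.
7. Complete at least three independent trials, each with ten or more adults per treatment and sex. Model both factors and their interaction, since the sexes can differ in load and hemocyte number.

Protection by live cells and beads, with none from heated cells, supports persistence. If neither works, confirm delivery before accepting a negative result. Where bacteria remain or hemocytes are elevated before challenge, the correct term is transstadial immune activation, because strict priming requires a return to baseline. Improved clearance does not establish longer survival or resistance to other infections, and susceptibility to parasites may even rise.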